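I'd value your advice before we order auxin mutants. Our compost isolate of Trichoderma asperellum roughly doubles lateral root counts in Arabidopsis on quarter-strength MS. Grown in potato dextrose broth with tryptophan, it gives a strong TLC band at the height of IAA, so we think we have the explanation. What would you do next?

First, grow the isolate in liquid quarter-strength MS beside the broth, each with and without 10 mM tryptophan. A true producer can yield no detectable IAA in plant medium and still increase branching there.

Compare the extracts by TLC. Other metabolites share IAA's position, so your band must also match its stained colour and deepen with tryptophan. Confirm activity on DR5::GUS seedlings after 24 hours, against solvent and IAA controls.

If only broth extracts pass, your explanation remains unsupported, though you cannot exclude trace amounts or production prompted by roots.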